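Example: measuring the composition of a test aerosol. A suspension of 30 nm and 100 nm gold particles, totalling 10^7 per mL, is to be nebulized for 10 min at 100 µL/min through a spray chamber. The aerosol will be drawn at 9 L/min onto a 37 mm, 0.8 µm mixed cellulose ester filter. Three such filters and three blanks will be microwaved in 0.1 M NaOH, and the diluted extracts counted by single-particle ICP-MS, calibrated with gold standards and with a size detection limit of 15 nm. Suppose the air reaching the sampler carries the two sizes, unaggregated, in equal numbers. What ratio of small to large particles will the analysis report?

If the ratio came out wrong despite clean blanks and good calibration, I would look first at collection, since neither control sees particles passing through the filter. Both sizes are far below 0.8 µm, but that rating doesn't describe capture from air. The membrane is a thick, tortuous network that collects particles by diffusion and interception, and diffusion is especially effective at 30 nm. At your face velocity, roughly 15–20 cm/s, I would expect around 99% capture or better for both. Even shifting the ratio to 0.9 would need an extra 10% loss of the small particles, which is unlikely.

The other unseen step is extraction, where selective loss or aggregation could distort the count. However, the alkali breaks down the filter, so recovery doesn't depend on washing particles out of it. Gold resists dilute NaOH, and these number concentrations are far too low for appreciable aggregation during preparation. A 30 nm particle also has eight times the mass of one at your detection limit, so both populations should be counted fully.

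The analysis should report about 1:1 small to large particles by number, within counting error. Expressed by mass, the same result would be about 1:37.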